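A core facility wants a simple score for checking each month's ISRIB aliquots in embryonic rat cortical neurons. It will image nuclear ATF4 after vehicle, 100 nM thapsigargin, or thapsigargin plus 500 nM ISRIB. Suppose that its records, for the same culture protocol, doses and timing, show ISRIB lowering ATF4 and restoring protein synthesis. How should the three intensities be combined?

Vehicle intensity V contains background and resting ATF4. Stress raises it to T, making the induction T − V. With ISRIB the intensity is D, so the fraction of induction removed is (T − D) / (T − V), and shared background cancels.

This fraction reports activity only if ATF4 follows the drug. In such neurons, ISRIB can partly restore translation while ATF4 stays high, and because labs get different results, each should check both outputs. This facility's records already supply that check under identical conditions. Score the monthly aliquots by ATF4 alone.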